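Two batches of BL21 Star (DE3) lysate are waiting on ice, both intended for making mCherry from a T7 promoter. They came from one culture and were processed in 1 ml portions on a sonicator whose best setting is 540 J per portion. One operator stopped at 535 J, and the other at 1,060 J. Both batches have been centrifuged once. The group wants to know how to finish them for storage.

Yield reflects both lysis and subsequent handling. Excess sonication lowers activity, and run-off, a warm incubation, recovers some. Hence the ratio R = yield with run-off / yield without depends on joules per milliliter, and strain alone cannot predict it.

Near 540 J/ml there is no loss to recover, so freeze the first batch directly. At double that dose, expect R above one, so give the second an hour at 37°C and another spin before freezing. The gain is poorly quantified, so keep an unincubated sample and measure R.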